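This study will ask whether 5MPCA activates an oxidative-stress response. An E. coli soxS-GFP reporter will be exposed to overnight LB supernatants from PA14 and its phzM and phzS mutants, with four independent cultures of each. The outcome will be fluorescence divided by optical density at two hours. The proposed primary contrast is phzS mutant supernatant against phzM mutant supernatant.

Reporter signal comes from whatever the cultures actually secrete. For one P. aeruginosa strain, if not more, overnight LB supernatant from phzS mutants is nearly devoid of 5MPCA, so a flat response could simply mean no exposure. Our default source will therefore be E. coli expressing phzA-G, phzM and late-frameshifted phzS, which yields the compound. Given the disagreement between laboratories, all batches will undergo LC-MS at m/z 239.0815 beforehand. The mutant contrast will be retained only if 5MPCA is substantial. Otherwise, the primary analysis will compare verified producer filtrate with empty-vector filtrate.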